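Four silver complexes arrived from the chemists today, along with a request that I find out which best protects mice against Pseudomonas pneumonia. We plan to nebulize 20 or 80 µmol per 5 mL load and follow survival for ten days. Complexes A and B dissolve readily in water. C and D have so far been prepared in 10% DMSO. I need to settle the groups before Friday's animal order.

My first instinct is to put all four in 10% DMSO, but that assumes the solvent does the same thing at every dose. With soluble silver complexes, it may wipe out most or all of the high-dose benefit, so that more drug looks worse. A sham contains no drug and cannot show this. Here is what I'll do instead.

1. I'll prepare A and B in sterile water at both doses. This matters most, because it protects me from rejecting a dose that works.
2. I'll dissolve C and D in DMSO, then dilute with water to the lowest common percentage that keeps both dissolved at 80 µmol per load.
3. I'll run two infected shams alongside the treatments, one per vehicle. If the blank vehicles need ions to nebulize, I'll add about 1 mM phosphate buffer.
4. I'll add bridging arms of A and B in the DMSO vehicle at both doses. That makes fourteen arms. If I must cut, the low-dose bridges go first, since they can miss the problem.
5. I'll calculate benefit as treated survival minus matching sham survival. For A and B at each dose, the interaction is benefit in DMSO minus benefit in water, with a confidence interval.
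6. I'll compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups will clear the solvent.

If the bridges disagree with the water arms, I'll rank within each vehicle and describe other comparisons as comparisons of formulations. If C or D does worse at the higher dose, I'll check airway-cell cytotoxicity and consider DMSO-free nanoparticles before dropping it.

The evidence for this interaction is slim and its mechanism unproven, so I can't borrow a correction factor. If my own intervals exclude a meaningful interaction, one vehicle will be reasonable next time.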